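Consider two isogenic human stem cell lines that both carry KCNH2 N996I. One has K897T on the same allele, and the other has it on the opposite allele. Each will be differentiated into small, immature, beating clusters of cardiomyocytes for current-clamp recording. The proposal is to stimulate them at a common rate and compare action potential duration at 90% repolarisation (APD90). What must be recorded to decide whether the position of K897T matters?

Start with how a beat arises. An unstimulated cluster repolarises to its maximum diastolic potential, drifts upwards and fires. If its average drift rate is s and the drift lasts for a time t, then:

take-off potential = maximum diastolic potential + s × t.

Two lines can thus share a maximum diastolic potential yet fire from different voltages. Voltage affects channel availability, which shapes both the upstroke and the duration.

Now assume that faster potassium channel closure lets one line drift further, and that this produces its different APD90. A stimulus cuts t short, so the voltage gap has little time to develop and the duration gap shrinks. This assumed step is the likely explanation, although paced cluster recordings may simply be too insensitive. The outcome itself is known for this allele pairing in immature clusters of one background: spontaneous beats reveal a difference that pacing misses.

Next consider which clusters enter the average. A cluster must recover before it can follow another pulse. From about 2 Hz, slow repolarisers can fail to do so, leaving a sample biased towards short durations.

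The procedure follows.

1. Because either condition may carry the difference, prespecify spontaneous and paced APD90, correcting for two tests, for example by testing each at 0.025.
2. To leave the drift undisturbed, first record stable spontaneous activity by perforated patch without holding current.
3. To control rate while limiting dropout, then pace near 1 Hz with 3 ms pulses at 1.2–1.3 times threshold until APD90 settles. Report the fraction captured.
4. Average at least ten consecutive beats per condition for APD90, cycle length, take-off potential and upstroke velocity.
5. Because slower beating usually lengthens APD90, compare clusters at overlapping cycle lengths if the longer-duration line is also slower.

Judge the position of K897T on both endpoints, and do not call it irrelevant on the paced result alone.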